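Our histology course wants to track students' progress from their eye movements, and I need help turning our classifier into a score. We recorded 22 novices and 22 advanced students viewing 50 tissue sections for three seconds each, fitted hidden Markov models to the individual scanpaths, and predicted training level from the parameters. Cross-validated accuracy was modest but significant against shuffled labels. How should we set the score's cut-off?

Hold off on the cut-off until you know that the separation survives refitting. Models of such short scanpaths depend on their random starting point, and your shuffles all inherited one set of fits. A different seed might leave nothing significant to score.

Fix a list of at least ten seeds and regenerate every model with each, preserving state number and order. Cross-validate section by section on the leading principal component, deriving scaling, component and classifier from the training students alone, without scaling by group.

For each seed, rerun the validation with training level shuffled among students about 2,000 times. Expect an average close to 50%. A much higher figure suggests leakage, particularly with many features.

Then give the course team every seed's mean, median, chance level and p-value. Do not build the score from whichever run looks best. If the verdict changes between seeds, the finding is too fragile for assessing students, and fixation counts or durations deserve a look. If it holds throughout, develop the cut-off and test it on a fresh class.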